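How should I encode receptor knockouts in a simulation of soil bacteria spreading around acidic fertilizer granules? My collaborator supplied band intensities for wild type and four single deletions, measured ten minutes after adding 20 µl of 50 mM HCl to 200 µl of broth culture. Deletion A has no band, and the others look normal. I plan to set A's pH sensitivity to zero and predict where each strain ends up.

Get measurements of the first seconds of escape from a local acid source before fixing any sensitivity. The existing dose gives about 4.5 mM after mixing, enough to shift some broths by roughly two pH units. Strain A might navigate as well as wild type and merely fail to band in acidified broth. Your simulation would then strand the wrong strain beside the granules.

Ask your collaborator to leave bulk pH intact by feeding 25–100 mM HCl from a microneedle into 270 µl, starting near 0.4 picoliters per minute. They should film five seconds of baseline and 10–30 seconds of response, at least three times per strain, with a swimming nonchemotactic control to reveal flow artifacts. Fit to 100 × local swimmer count / mean baseline count, bearing in mind that cells experience less acid than the needle holds.

Request combined deletions too, since two receptors that each seem dispensable may jointly carry the response. Assign zero only where escape disappears in motile cells. Keep the band data separately, as they may reflect a real function during prolonged exposure.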